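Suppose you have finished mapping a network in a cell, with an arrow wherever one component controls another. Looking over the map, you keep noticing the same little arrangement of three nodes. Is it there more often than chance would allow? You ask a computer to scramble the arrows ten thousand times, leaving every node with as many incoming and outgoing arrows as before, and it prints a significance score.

Would it print that score tomorrow? Each scramble usually starts where the last ended, so even ten thousand can be too alike to represent chance. Start at least four runs with fresh seeds, and compare their distributions and conclusions. If they clash, scramble longer before and between samples. If they still clash, the question stays open.

Ask, too, what was scored. Many programs use your pattern's fraction of all connected triples, which can rise even while its number falls. Decide in advance which you mean, calculate both, and say which supports your claim.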